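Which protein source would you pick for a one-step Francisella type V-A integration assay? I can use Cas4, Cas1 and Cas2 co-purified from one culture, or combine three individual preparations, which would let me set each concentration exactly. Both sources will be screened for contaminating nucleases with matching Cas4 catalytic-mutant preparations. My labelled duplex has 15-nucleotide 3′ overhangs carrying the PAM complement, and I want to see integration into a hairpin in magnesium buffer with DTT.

Stray nucleases are what most people would fret about, and your mutant preparations will reveal those.

The less visible assumption is that proteins combined in a tube behave like proteins made together. They needn't. A component added as a free protein can block the step that feeds it, possibly by altering the responsible enzyme or by sitting on its substrate.

Your long overhangs make Cas4 trimming that feeding step. With the three individual preparations mixed at once, you should expect no product band, however exact the concentrations, and you might wrongly reject the duplex.

Take the co-expressed, co-purified material, which does integrate untrimmed pre-spacers. When the proteins are made separately, 1 µM Cas1 is enough to abolish cleavage by 5 µM Cas4, the opposite of the stimulation in some type I systems. If you later need independent concentrations, give up the one-step format. Let about 5 µM Cas4 work on the duplex for 30 minutes at 18 °C, confirm that shortened DNA remains, and then add Cas1, Cas2 and hairpin for 30 minutes at 30 °C.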